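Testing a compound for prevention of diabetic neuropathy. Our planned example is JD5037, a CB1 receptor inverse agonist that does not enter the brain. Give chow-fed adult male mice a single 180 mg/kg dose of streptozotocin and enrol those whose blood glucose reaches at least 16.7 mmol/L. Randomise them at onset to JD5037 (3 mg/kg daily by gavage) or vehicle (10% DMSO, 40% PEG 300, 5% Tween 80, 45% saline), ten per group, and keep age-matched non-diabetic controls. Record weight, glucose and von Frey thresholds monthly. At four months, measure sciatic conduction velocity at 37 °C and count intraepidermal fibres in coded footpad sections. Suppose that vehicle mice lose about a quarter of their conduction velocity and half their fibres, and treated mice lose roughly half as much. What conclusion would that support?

The main alternative to consider is that JD5037 makes the diabetes milder, since peripheral CB1 blockade can improve glucose control. That benefit, however, is seen chiefly in obese, insulin-resistant animals that still make insulin. A single 180 mg/kg dose of streptozotocin destroys most beta cells in these lean mice, and treatment starts only after hyperglycaemia is established, so the drug cannot blunt the initial injury. Halving the nerve damage by this route would probably take a large, sustained fall in glucose, which is unlikely with so little insulin left and would show in your monthly readings. Just dilute and remeasure any samples above the meter's range, so that a ceiling does not hide a difference.

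Four months of severe, untreated diabetes can also cause wasting and deaths, which could bias the comparison if the groups lose different animals. To produce a twofold difference in damage, though, losses or weight differences would have to be substantial and lopsided, and your records would reveal them. Cold limbs in wasted mice will not explain the conduction result when you measure at 37 °C, and fibre counts give independent structural evidence.

Provided the recorded glucose, weight and survival are comparable, as I would expect for glucose in this model, the result would support the conclusion that JD5037 at 3 mg/kg daily, begun at diabetes onset, partially prevents neuropathy in male streptozotocin mice without acting through glucose lowering. Conduction would fall by roughly 12% instead of 25%, and fibre density by roughly 25% instead of 50%, indicating protection of both large and small fibres. That is consistent with a benefit from peripheral CB1 blockade, although it does not identify the responsible cell type or show reversal of established disease.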